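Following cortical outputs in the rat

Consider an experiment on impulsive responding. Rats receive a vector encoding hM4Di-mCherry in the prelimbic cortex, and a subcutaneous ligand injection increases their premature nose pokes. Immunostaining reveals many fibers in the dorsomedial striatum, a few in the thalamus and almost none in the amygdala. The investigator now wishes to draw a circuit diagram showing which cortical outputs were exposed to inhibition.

The telling detail is that mCherry is fused to the receptor while the ligand reaches the whole neuron. The stain records where receptor collects, but inhibition at the cell body can reduce signaling through every branch, including those with too little receptor to see. A diagram copied from these sections could omit affected pathways, however good the antibody.

The diagram should instead rest on a cell-filling reporter. The investigator can co-express unfused GFP with the receptor, or use mCherry-only rats matched for serotype, promoter, titer, volume, coordinates and expression time. After confirming that both labels occupy similar cortical populations, she processes and images corresponding target sections under matched conditions. Any additional target revealed by the free reporter enters the diagram as potentially inhibited. If both labels favor the striatum, preferential targeting is supported.

Evidence that fusions underreport axons is limited and may not carry over to every construct or cell type, which is why the comparison is made in the preparation at hand. Attributing the behavior to striatum-projecting neurons requires a further experiment that confines the receptor to them.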